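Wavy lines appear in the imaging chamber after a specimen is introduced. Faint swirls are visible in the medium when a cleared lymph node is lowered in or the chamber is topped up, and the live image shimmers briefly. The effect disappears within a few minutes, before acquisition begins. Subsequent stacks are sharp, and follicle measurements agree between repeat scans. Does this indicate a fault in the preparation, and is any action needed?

No, this is normal and the preparation does not need changing. The swirls are schlieren, which form when liquids of slightly different refractive index mix, usually because the medium carried in with the specimen or top-up differs a little in temperature or composition. They vanish as the liquid evens out, and your sharp stacks and repeatable measurements show that the data are unaffected.

Carry on letting the image settle before acquiring. To shorten the wait, keep the specimens and top-up medium at the temperature of the microscope room, and use the same batch of medium for storage and imaging. It would only need attention if the shimmer began to persist into acquisition.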